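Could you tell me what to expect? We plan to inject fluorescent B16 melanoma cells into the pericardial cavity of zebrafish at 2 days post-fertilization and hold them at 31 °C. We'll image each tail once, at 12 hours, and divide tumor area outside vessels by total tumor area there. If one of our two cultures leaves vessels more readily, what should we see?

Uneven injections are the usual concern, but your ratio adjusts for how much tumor reaches each tail.

You are also judging a graft from one image, which misleads when a difference has time to develop and disappear unobserved. That can happen in yolk, where B16 burden can climb for three days and then collapse, possibly through host immunity. Other yolk grafts stall or shrink, and labs disagree, so growth studies need checking by daily imaging at two sites.

Your measurement, however, ends at 12 hours, before substantial division and days before that collapse. This is the right window for isolating vessel exit. Expect a larger extravascular fraction from the culture that exits more readily, and take your single image as planned.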